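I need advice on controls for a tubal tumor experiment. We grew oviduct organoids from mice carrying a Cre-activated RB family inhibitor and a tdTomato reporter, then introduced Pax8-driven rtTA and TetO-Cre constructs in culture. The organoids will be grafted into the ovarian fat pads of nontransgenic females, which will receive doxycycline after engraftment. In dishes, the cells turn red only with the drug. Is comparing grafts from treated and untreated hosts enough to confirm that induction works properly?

Red cells appear when Cre permanently removes the reporter's stop cassette, so labeling can begin only in cells carrying both components. In animals bred with Pax8rtTA;TetOCre, every tissue inherits the driver. Their thymic epithelium can recombine untreated and overgrow fatally once the RB family is disabled, which is why such crosses require thymus checks.

Your constructs were added in culture, and the recipients are nontransgenic. Their thymi contain neither Cre nor the conditional allele, so the graft comparison you propose is the right one.

Implant about twelve age-matched hosts from one organoid batch, confirming that it is still unlabeled on the day of surgery. After engraftment, randomize half to two weeks of drinking water with 2 mg/mL doxycycline. Harvest both groups together, stain the grafts for keratin, and determine the percentage of graft epithelial cells expressing tdTomato in each host. Strong labeling after treatment, with little or none in untreated grafts, confirms drug control, and you can then start the tumor experiment.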